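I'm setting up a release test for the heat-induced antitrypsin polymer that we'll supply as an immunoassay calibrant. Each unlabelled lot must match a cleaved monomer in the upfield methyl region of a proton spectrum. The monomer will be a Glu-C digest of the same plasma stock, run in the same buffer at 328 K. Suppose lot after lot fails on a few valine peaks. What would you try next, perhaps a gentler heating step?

With plasma protein one first thinks of differences in variant or glycosylation, but drawing both samples from a single stock removes that concern.

Your test, though, treats one specially prepared material as the definition of correct. If that benchmark is slightly off target, good products all fail in the same way, and adjusting their manufacture only chases the benchmark's defect.

A Glu-C digest is off target for this purpose. The enzyme cleaves the P5–P4 bond, so sheet A receives a strand lacking its last four residues. Nearby methyl signals move, some by about 0.3 ppm, and valines 145, 173, 311 and 321 reveal the change even in a one-dimensional spectrum. You could discard sound lots, or rework a sound process, in the belief that the subunits had the wrong fold.

Leave the heating alone for now and replace the benchmark with antitrypsin cleaved at P1–P1′ by chymotrypsin. Set aside a generous amount of stock, since much of it will be tied up in covalent complex, and test the enzyme on a small portion first. Incubate two moles of bovine chymotrypsin for every three of antitrypsin overnight at 37 °C, then quench with a cocktail that inhibits serine proteases. Resolve the mixture by anion exchange, using 0–1 M NaCl in 20 mM Tris at pH 8.0, and keep only fractions that contain clean cleaved protein by SDS-PAGE. Record this in the lot buffer at 328 K, and write your acceptance limits around that spectrum.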